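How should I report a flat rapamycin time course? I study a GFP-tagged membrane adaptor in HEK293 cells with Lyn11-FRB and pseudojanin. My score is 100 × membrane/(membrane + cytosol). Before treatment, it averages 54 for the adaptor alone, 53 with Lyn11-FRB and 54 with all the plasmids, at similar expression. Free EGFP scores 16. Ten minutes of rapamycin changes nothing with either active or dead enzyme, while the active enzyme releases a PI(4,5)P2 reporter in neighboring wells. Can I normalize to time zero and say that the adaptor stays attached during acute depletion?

Yes, the standard analysis suits your data.

Normalizing becomes misleading when expressing Lyn11-FRB has already driven part of a protein off the membrane. In that case, active and dead groups both start from a depressed level, both get reset to 100%, and the small remaining pool can make the protein look insensitive to the lipid.

Your starting scores rule that out. The adaptor sits at 54 by itself and at 53 to 54 with the anchor present, far above soluble EGFP. Complete release would bring the normalized trace down to 100 × 16/54, or about 30%, so you had ample room to see a response. There is no reason to titrate the anchor or change tethers.

Divide each cell's score by its own pretreatment value, multiply by 100, and plot the active and dead groups together. Give their difference with a confidence interval across independent transfections, and show the reporter as evidence of depletion. Then state that the adaptor remains at the membrane through ten minutes of PI(4,5)P2 depletion. Keep that time frame in the sentence, since this assay measures retention of protein that is already bound.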